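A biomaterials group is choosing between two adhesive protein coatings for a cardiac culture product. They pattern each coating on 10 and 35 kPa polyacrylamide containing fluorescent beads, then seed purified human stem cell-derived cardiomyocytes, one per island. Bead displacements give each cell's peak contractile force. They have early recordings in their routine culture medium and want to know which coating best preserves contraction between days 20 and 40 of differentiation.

Write the force of cell i on day t as Fᵢ(t) = Fᵢ(20) × rᵢ(t), where r is its relative change. A recording exists only if the cell remains measurable. The data therefore depend on starting force, subsequent change and retention.

Medium affects all three. Restoring glucose after lactate purification increases early size and force, but cells then tend to weaken and die sooner, particularly on stiff gels. Cells left in lactate tend to hold steady or improve modestly, possibly through more oxidative metabolism. Choosing a medium by F(20) thus optimizes the wrong term, and both coatings could be blamed for a decline caused partly by feeding. The culture procedure follows from this.

1. From about day 12, purify for four days in glucose-free RPMI 1640 containing glutamine, B27 with insulin, and 4 mM sodium DL-lactate.
2. Stay in this medium, with no glucose recovery.
3. Replate around day 17, adding 5 µM Y-27632 and 5% KnockOut Serum Replacement for 24 hours only.
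4. Refeed every second day until day 40.
5. Record saved positions on days 20, 30 and 40 at 1 Hz, confirming capture because cells on stiff gels often beat faster.

The analysis follows from the same equation. Losing weak cells raises average force even when every r equals one, so divide each cell's force by its own baseline. Since forces are roughly lognormal, summarize each coating with exp(mean(ln r)). This describes survivors only, so report retention beside it.

Finally, the starting count must equal the required final count divided by retention. Expect roughly a third to remain on soft gels, so finishing with 40 takes about 120. Stiff gels need a larger excess, set by a pilot.

The evidence for this feeding choice is narrow, and other labs' findings are mixed. Verify it against glucose for the full duration on each coating and stiffness.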